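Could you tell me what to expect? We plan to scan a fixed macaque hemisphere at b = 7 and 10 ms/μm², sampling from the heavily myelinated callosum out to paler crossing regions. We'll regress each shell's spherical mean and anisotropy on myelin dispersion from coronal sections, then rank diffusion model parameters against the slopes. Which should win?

Your regions differ in two ways, and your analysis names only one. When both affect a measurement, the named one collects the other's effect. Vision researchers meet this when one judgement of briefly flashed items beats another, probably because its hardest-to-see items share an answer, so that visibility passes for better processing.

Your dispersed voxels are also myelin-poor. Fewer axons and more dispersion reduce anisotropy alike, but only the former lowers the spherical mean. Expect that small drop to make extra-axonal space replacing axons win confidently, and misleadingly.

To isolate dispersion, add a cell stain and regress on density and dispersion from both stains together, centred, with an intercept. Rank the parameters using the adjusted myelin dispersion slopes. Orientation dispersion should then lead, with the mean effectively flat in both shells.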